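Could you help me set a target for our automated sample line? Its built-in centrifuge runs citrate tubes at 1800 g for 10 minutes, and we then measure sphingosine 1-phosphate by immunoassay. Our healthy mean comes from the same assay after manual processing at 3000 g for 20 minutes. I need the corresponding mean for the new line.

Start by counting platelets in plasma from both routes, since clearance varies unpredictably between laboratories. If both are depleted, expect the automated mean to be somewhat lower. Less spinning need not mean more S1P: your long manual spin can add a little, perhaps from packed erythrocytes. If the line leaves many platelets, withhold that prediction and re-spin the separated plasma.

Laboratories disagree about this rise, so send fresh blood from each of several donors through both routes. Multiply your existing mean by exp(mean(ln(automated/manual))), and report a confidence interval.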